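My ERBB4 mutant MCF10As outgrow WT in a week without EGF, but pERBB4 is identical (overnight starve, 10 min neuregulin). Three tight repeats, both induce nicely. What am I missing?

Your blot conditions are probably hiding the difference. An overnight starve and ten minutes of neuregulin can make an activating ERBB4 mutant look like WT, possibly because its advantage only builds under sustained deprivation. I'd check these in order.

1. Blot under your growth conditions. Plate early-passage cells sparsely, since WT expression can fade despite selection. Next day, wash into EGF-free medium, keeping serum and other supplements, with and without continuous 50 ng/ml neuregulin. After eight days, blot phospho and total ERBB4, AKT and ERK, comparing phospho/total ratios with WT in each condition. Include empty vector and S303F, which must exceed WT for a negative to count. Immunoprecipitate ERBB4 for a phosphotyrosine blot if the signal is faint.
2. The mutant may respond to less ligand. Titrate neuregulin at 0, 0.1, 0.3, 1, 3 and 10 ng/ml and look for an earlier rise.
3. It may switch off more slowly. Pulse for ten minutes, wash, and collect at 30 minutes, two hours and six hours.
4. It may signal through a partner or secreted ligand. Probe the day 8 lysates for pEGFR, pERBB2 and pERBB3, and see whether mutant conditioned medium makes WT grow.

If all of that matches, repeat the growth assay with fresh, independent pools at matched ERBB4 expression, since MCF10A lines can pick up EGF independence during selection. Include a kinase-dead version of your mutant. An advantage that recurs in new pools and disappears in that control is good evidence of ERBB4-driven growth, even with identical peak phosphorylation.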